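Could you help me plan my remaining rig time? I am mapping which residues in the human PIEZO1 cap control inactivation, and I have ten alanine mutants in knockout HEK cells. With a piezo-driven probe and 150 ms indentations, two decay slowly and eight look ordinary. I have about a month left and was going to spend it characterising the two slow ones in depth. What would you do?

Give the eight ordinary mutants equal priority. The cell yields under your stopped probe, which probably lets channels deactivate whether or not they can inactivate. A serious defect could be sitting among your negatives.

1. Make cell-attached pressure clamp the primary assay for all ten, interleaved with wild type. Use high-potassium bath solution and hold at −60 mV.
2. Step suction for 500 ms, rising by 5 mmHg to about −80 mmHg. Give +5 mmHg for one second before each step, and allow about ten seconds for recovery.
3. Plot peaks against suction, choose three pressures near each plateau, and average peak divided by end-of-step current. Values significantly below wild type flag a defect.
4. Deliver −60 mmHg from rest, then again directly after 500 ms at −20 mmHg. Mutants that inactivate poorly keep more of their response.

Exclude a residue only if it passes steps 3 and 4, and specify stretch in your conclusion. Experience across labs is uneven, so check whether suction actually reorders your mutants.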